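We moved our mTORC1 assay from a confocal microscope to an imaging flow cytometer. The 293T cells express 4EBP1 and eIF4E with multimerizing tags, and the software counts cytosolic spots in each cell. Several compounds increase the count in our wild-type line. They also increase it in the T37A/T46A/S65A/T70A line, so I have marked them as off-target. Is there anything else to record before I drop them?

Keep those compounds. In multivalent reporters, the four-alanine mutant can still gain puncta upon mTORC1 inhibition, probably through other phosphorylation sites, so your counter-screen can discard real inhibitors on any instrument.

For an always-on control, change every 4EBP1 serine and threonine to alanine. Replacing the RAIP docking motif with alanines also works, but is less well characterized. Findings vary among labs, so test your old and new controls with vehicle and Torin1 at matched expression. Accept only one that scores equally high in both. Then classify your compounds by blotting endogenous phospho-S6K and phospho-4EBP1.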